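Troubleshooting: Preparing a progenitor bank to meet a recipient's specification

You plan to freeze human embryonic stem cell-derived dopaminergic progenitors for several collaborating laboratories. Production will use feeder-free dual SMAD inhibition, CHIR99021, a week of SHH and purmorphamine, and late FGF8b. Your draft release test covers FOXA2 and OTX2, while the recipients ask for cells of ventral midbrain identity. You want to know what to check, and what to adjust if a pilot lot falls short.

The usual approach is to end Hedgehog stimulation early and release the lot on widespread FOXA2, but that can fill a freezer with cells low in EN1. For at least one human line, leaving purmorphamine in markedly increases day 13 EN1, to about half the cells. FOXA2, LMX1A and OTX2 percentages are high regardless, so your release test would miss the difference.

1. Stain a pilot harvest for EN1, LMX1A, FOXA2 and OTX2. If EN1/LMX1A co-expression is already high, bank with your present process.

2. If only EN1 is deficient, address purmorphamine first. Moving FGF8 around while Hedgehog exposure stays short does not produce robust EN1 and can reduce TH.

3. Split one differentiation, since your line may respond differently. Withdraw as usual in one half and maintain 2 µM purmorphamine to the end of patterning in the other, with no other changes. Start on day 1, because a day 0 start in at least one related schedule costs LMX1A or, alongside early WNT activation, batch consistency.

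4. On day 16, count EN1/LMX1A double-positive cells against all nuclei. If extension is superior and retains FOXA2 and OTX2, verify it in two further lots and adopt it. Otherwise, keep your withdrawal day, harvest on day 16 and adjust the CHIR99021 boost if EN1 remains poor.

5. If extension helps but you need greater purity, use the full schedule. Supply 2 µM purmorphamine and 100 ng/mL SHH (C25II) on days 1 to 16, and 100 ng/mL FGF8b from day 9. Use 0.8 µM CHIR99021 from day 0, rising to 7 µM on days 11 to 16. This gives around 90% double-positive cells in at least one embryonic line. The medium is Neurobasal/B27, and adding KnockOut serum replacement means retitrating CHIR99021.

6. Put EN1/LMX1A co-expression on the release certificate, agree a threshold with the recipients, and freeze the lots that meet it.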